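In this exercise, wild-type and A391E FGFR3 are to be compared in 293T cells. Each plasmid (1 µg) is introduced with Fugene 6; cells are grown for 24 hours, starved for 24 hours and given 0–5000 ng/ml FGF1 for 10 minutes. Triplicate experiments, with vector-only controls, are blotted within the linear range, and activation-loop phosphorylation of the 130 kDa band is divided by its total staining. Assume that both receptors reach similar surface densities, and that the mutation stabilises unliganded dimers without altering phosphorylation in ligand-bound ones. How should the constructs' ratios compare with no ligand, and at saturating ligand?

FGFR3 phosphorylates its activation loop when two receptors pair. The 130 kDa band is the mature, fully glycosylated form that reaches the surface, so its phosphorylated-to-total ratio, measured in the linear range, tracks average activation per mature receptor.

Without ligand, phosphorylation depends on spontaneous dimerisation. At similar surface densities, the stabilised mutant spends more time in dimers, so A391E should give the higher ratio.

Adding FGF1 drives both receptors into ligand-bound dimers, leaving less room for the mutant's advantage. Because those dimers are phosphorylated equally, the ratios should converge on about the same plateau at saturating ligand. The mutant will therefore show a smaller fold increase, owing to its higher baseline.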